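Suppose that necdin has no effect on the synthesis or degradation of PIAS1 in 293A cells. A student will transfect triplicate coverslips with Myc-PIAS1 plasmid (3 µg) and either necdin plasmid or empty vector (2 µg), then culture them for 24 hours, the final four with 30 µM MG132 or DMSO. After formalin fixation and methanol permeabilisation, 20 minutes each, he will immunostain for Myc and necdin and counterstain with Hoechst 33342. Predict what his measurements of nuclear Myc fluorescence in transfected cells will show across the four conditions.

If necdin changes neither synthesis nor degradation, your student's cells should contain the same amount of Myc-PIAS1 with or without it. The question is whether nuclear fluorescence follows that amount.

MG132 could move the protein as well as stabilize it, since proteasome inhibition can gather SUMO pathway proteins into nuclear bodies and overexpressed proteins into cytoplasmic aggregates. Rearrangement within the nucleus, however, largely preserves the integrated signal, provided he captures the whole nucleus without saturating bright spots. To cancel the accumulation, export or epitope masking would have to remove as much signal as four hours of inhibition adds. That is unlikely for a strongly nuclear protein, although the staining may become more punctate.

Necdin could also relocate PIAS1 without altering its turnover. It would have to hold a substantial share in the cytoplasm, and nothing given suggests that it does. His images would reveal such a shift, because formalin fixation before methanol retains protein in both compartments. He should select cells by the same Myc criterion throughout, since necdin staining cannot identify transfected cells in the vector controls.

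I would expect about equal nuclear Myc fluorescence for necdin and empty vector in DMSO, and a similar, probably modest, rise in both with MG132. The size of the rise depends mainly on turnover: with steady synthesis and complete inhibition, a four-hour half-life gives roughly 1.7-fold, while a long-lived protein would barely change. Individual cells will vary widely, but there should be no necdin-dependent loss for MG132 to rescue.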